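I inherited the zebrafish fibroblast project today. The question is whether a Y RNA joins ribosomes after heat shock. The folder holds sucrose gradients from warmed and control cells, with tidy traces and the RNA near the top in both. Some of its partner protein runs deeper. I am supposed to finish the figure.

These profiles come from hours of spinning diluted lysate, so weakly bound RNA could have dropped off in both samples. Light cross-linking might lose it too. I'll try 2% formaldehyde on the cells for 10 minutes at room temperature, quench, then open them by sonication, which fixed polysomes tolerate. I can't assume that dose suits fish cells, so I'll bracket it with 0, 0.5, 1 and 3%. My score is the proportion of Y RNA at 40S or beyond. I'll take the plateau, or the strongest dose that lyses well, even with fatter peaks.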